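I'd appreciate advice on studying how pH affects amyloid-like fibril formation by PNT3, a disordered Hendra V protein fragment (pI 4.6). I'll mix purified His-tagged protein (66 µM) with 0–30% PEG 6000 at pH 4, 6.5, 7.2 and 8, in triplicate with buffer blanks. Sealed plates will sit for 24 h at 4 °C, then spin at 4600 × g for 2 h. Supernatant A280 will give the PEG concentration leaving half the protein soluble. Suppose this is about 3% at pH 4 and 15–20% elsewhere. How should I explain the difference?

Supernatant A280 measures whatever fails to pellet, so fibrils, amorphous precipitate and dense droplets all count as loss. At pH 4, PNT3 is only 0.6 units from its pI and has a modest net charge. At pH 6.5–8, its carboxylates are almost fully ionised, so chains repel each other. That predicts both the low midpoint and the plateau elsewhere without any fibril formation.

The rates favour this reading too. At 66 µM, roughly 1 mg/mL, precipitation can take seconds to minutes, whereas ordered assembly commonly takes hours to days and is often slower at 4 °C. Precipitation could therefore consume the soluble protein first.

Viscosity is a lesser concern. Roughly tenfold slower sedimentation in 15–20% PEG could leave small fibrils suspended and inflate those midpoints, but micron-sized aggregates should still clear within two hours, so it is unlikely to explain the whole gap.

The difference is best explained as lower solubility near the pI, probably through amorphous precipitation or phase separation. It does not show greater fibril formation at pH 4. Testing that requires electron microscopy of pellets and supernatants, checking whether pellets promptly redissolve in neutral PEG-free buffer, and PEG-free time courses with dye binding read at a common pH.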